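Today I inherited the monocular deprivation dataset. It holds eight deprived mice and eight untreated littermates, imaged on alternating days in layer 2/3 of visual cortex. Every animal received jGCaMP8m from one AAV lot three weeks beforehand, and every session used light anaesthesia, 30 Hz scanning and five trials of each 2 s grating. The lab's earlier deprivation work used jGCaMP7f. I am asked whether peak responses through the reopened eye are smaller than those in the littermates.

Both groups carry jGCaMP8m and were scanned at the same rate, which makes this an ordinary comparison.

I would need a conversion if I were judging them against the older jGCaMP7f animals. For 30 Hz grating responses, jGCaMP8m peaks are about 0.85 times those of jGCaMP7f, with jGCaMP8f at about 0.4 and jGCaMP8s at about 1.9. Single-spike sensitivity does not predict those ratios, and fast indicators can peak between frames. None of the older numbers enters my question, though, so I will use the amplitudes as measured.

I will subtract 0.7 times the neuropil and compute (F − F0)/F0 against the 0.7 s before each stimulus. Cells count as responsive if they show an evoked increase by one-way ANOVA at P < 0.01. For each mouse, I will record the responsive fraction and the 75th percentile of preferred-grating peaks. Then I will compare the eight deprived scores with the eight control scores, allowing for litter. If the deprived group is reliably lower, I will read that as an effect of deprivation.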